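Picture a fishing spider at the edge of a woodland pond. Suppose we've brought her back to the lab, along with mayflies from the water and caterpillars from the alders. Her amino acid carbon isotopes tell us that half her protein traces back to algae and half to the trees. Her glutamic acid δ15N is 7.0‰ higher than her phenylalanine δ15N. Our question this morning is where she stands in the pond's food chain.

Start at the bottom. That nitrogen gap is +3.4‰ in algae and −8.4‰ in C3 plants, so an equal mixture gives a baseline of −2.5‰. She is 9.5‰ above it. Ordinarily you would divide by 7.64 and add one, getting about 2.25. You have just made a hunter mostly vegetarian!

What happened? Her prey widened the gap by the usual amount, but spiders themselves seem to manage only about 1.9‰, perhaps because they digest externally and accumulate guanine. We counted her as a quarter of a step and lost the other 0.75.

So take her contribution out, and count her step by hand. Write this down: position = 2 + (gap − baseline − 1.89) / 7.64. Now she comes out at 3.0. Could you just divide everything by 1.9? No, because the insects beneath her still fractionate normally, and you would get six.

Hold that 1.89 loosely, as the evidence is slim. Run her prey through the ordinary calculation and see whether she lands about one level higher. And reserve this adjustment for amino acid data from spiders.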